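An exercise physiologist would naturally assume that fluid drunk and not passed as urine has been kept. With concentrated milk drinks, however, unabsorbed carbohydrate holds water in the bowel, and that water leaves in stool. The apparent advantage of a stronger drink can vanish once stool is counted.

A seaweed processor may similarly book everything that calcium precipitates as alginate. Analysing the sugars in a pellet from a mild extraction can show alginate to be a minor part. Both figures run high because nobody has asked what else they include.

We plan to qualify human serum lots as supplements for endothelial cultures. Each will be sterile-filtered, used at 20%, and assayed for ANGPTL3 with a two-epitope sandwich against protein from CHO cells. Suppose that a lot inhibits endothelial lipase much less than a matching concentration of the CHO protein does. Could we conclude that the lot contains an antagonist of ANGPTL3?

That comparison treats everything detected as inhibitor, just as the drink score treats everything unaccounted for as retained. The equivalent of stool water is full-length monomer, which appears to be the main form in serum and, from tests of mutants, cannot inhibit this lipase. Recombinant protein is mostly active trimer. Matching total concentrations therefore gives the serum cultures less trimer, probably under half as much. Weak inhibition is expected without any antagonist, and a sound lot could be discarded. Measure the trimer before judging it.

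1. Use the same N-terminal monoclonal for capture and detection, so that single chains give no signal.
2. Calibrate with wild-type protein checked for trimer content by mass photometry.
3. Assay size-exclusion fractions of serum, expecting one early peak. A wild-type spike should raise it, and a monomeric L124A spike should scarcely affect it.
4. Test purified ANGPTL3/8 complex, whose two ANGPTL3 chains could bridge the antibodies, and correct for any signal.
5. Repeat the inhibition comparison at matched trimer concentrations.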